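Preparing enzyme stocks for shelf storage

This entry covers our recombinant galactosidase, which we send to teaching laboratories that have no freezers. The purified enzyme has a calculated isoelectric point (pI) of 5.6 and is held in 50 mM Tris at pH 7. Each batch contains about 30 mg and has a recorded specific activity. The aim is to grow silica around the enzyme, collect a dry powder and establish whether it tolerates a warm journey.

1. Exchange the enzyme into 50 mM glycine at pH 7.4, with no Tris or additives, keeping a little back for comparison. This choice matters most. Tris at pH 7 suits proteins with a pI near 9, but acidic or near-neutral ones can yield essentially no filterable powder, probably because they attract anionic silica poorly. Glycine can give nearly complete capture. It barely buffers here, so monitor the pH.

2. Prepare 1 mL trials at 1 mg/mL in glycine, Tris, and Tris with 20 mM calcium chloride, each with a protein-free blank. Add prehydrolysed tetraethyl orthosilicate at 1:50. Never skip these trials, because the evidence for glycine is narrow and pI is only a guide. Calcium is the fallback, since a basic fusion domain or helper protein cannot be relied on.

3. After one hour, centrifuge at 14,500 × g, wash with water and assay both liquids. Calculate capture as 1 − (protein mass in supernatant and wash)/(input mass). Pellet size is misleading, as magnesium can increase precipitate while leaving most protein dissolved.

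4. Scale up the condition with the highest capture. Collect on a 0.7 μm glass-fibre filter and assay the filtrate, because undersized particles pass through. Wash and dry for 24–48 hours. Expect roughly 2.5–3.5 mg of powder per milligram of enzyme.

5. Release each milligram of powder for one hour in 1 mL of equal parts 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9. Acidified fluoride requires hydrofluoric acid precautions. Exchange the buffer and check recovery against input, budgeting about 0.27 mg of protein per milligram of powder.

6. Stress powder and untreated solution at 37 °C for seven days and, separately, at 95 °C for 2.5 hours. Compare with unstressed enzyme by SDS-PAGE, circular dichroism, light scattering and activity, because capture alone does not prove protection.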